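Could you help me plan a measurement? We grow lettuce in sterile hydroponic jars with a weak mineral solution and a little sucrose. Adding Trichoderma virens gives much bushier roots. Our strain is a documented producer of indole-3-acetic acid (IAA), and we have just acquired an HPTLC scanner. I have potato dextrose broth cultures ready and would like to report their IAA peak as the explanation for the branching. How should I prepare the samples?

A chromatogram reflects what the fungus made in that particular medium. A known producer can yield no detectable IAA in dilute plant medium, even with ample tryptophan, and still make roots branch there. Your broth peak therefore cannot explain the jars.

Grow the strain in broth and in your jar solution for 48 hours, then for another 48 in fresh portions with or without 10 mM tryptophan. Include uninoculated and IAA-spiked media. Bring 30 mL of filtrate to pH 3, extract with 15 mL ethyl acetate in darkness, dry, and redissolve in 50 µL.

Separate beside indole standards, stain with van Urk and Salkowski reagents (1:3), and heat at 90°C for seven minutes. Inspect the plate yourself, because the scanner will also integrate co-migrating metabolites. Probable IAA matches the standard's position and colour and increases with tryptophan. Check each extract's activity on Arabidopsis DR5::GUS auxin reporter seedlings for 24 hours, against solvent and IAA.

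If only broth passes, production in your jars is unsupported, although trace or root-induced IAA remains possible.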